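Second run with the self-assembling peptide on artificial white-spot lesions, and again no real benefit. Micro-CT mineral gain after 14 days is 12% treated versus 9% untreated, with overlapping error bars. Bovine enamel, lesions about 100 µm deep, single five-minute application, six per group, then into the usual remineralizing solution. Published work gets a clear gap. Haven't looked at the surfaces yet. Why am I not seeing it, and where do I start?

My best bet is that the peptide isn't getting into the lesions, although six per group could also hide a modest benefit. Start with SEM of the specimens you have, alongside an untreated fresh lesion, and replot the micro-CT as mineral gain against depth.

1. The surface may be sealed. A dense skin or crust, with gain confined to the outside, points here. If this is P11-4, the usual clinical preparation is 2% hypochlorite for 20 seconds, 35% phosphoric acid for 20 seconds, then rinsing and drying. Treat controls identically and scan baselines afterward.

2. The peptide may be assembling before it enters. Cloudy or viscous stock is a warning. Dissolve it fresh at the published pH, avoid added salts, and apply immediately.

3. The bath may be running down. Look for precipitate or falling calcium and pH, and replace it daily. If SEM shows disordered deposits on both groups, it may instead be too supersaturated, laying down mineral regardless of the peptide. That is less likely with a standard recipe, but you can check by running a slower-depositing artificial saliva alongside it.

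4. The measurement may be too blunt. Micro-CT can miss shallow changes, and published gaps often come from surface hardness or fluorescence. Try cross-sectional microhardness on your existing specimens.

Next, compare peptide and vehicle, each with and without pretreatment, plus a fluoride control. Aim for 10 to 12 per group, matched by tooth, and scan at 14 and 28 days. If fluoride works and peptide doesn't, try a new lot and weekly applications before accepting little benefit in this model.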